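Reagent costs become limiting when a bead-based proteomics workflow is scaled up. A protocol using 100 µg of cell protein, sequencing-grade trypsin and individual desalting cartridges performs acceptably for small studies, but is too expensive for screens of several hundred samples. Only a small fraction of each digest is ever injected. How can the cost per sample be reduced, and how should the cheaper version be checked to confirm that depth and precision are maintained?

Start by digesting less protein. An injection needs only about 0.2 to 1 µg, so 10 µg leaves enough for repeats and cuts trypsin and bead use tenfold.

Work in low-binding 96-well plates, using 100 µg of carboxylate beads per sample and 0.2 to 0.4 µg of trypsin in 20 to 25 µL. Small volumes keep the enzyme concentrated and limit surface losses, but need a good seal and a heated lid.

Next, drop the cartridges. After three 80% ethanol washes, digests in 50 mM ammonium bicarbonate can usually be acidified, cleared of beads and injected through a trap column. Without a trap, use homemade StageTips. Bulk TPCK-treated trypsin can save more, although at this scale the gain may not justify the extra nonspecific cleavage.

To validate, prepare six replicates per method from one lysate, including each change separately, and inject equal peptide amounts in random order. Repeat injections of one digest will separate instrument variation from preparation variation. Set limits beforehand, such as identifications within 5 to 10% of the original, median protein CV below 15%, and similar missed and semi-tryptic cleavage rates. Check low-abundance proteins separately, and confirm fold changes using a known spike-in.

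Finally, run one full plate with blanks and pooled controls to expose edge effects, carryover and rising column pressure. If depth or precision slips, try 20 µg before restoring the cleanup.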